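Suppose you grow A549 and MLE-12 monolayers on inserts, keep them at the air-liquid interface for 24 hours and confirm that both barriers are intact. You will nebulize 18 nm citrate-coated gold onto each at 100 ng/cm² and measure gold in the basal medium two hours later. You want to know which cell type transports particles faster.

**1. What must you check before crediting a difference to the cells?**

Check the depth of surface liquid. MLE-12 carries about 70 µm and A549 under 10 µm, though culture protocols may contribute. Just before exposure, pipette the liquid from about ten spare inserts per line and divide volume by area. Each µL/cm² represents 10 µm, and anything below 10 µm is only an upper bound. If depths differ, top up some shallow cultures to match, and compare two-hour transport with and without the addition.

**2. Why does MLE-12 pass much less gold at two hours, when both lines reach about 2% by 24 hours?**

Depth is the probable cause. Deeper liquid dilutes the same dose and lengthens its path to the cells. Slower uptake would look identical, however.

**3. What should you do with the top-up result?**

If transport is unchanged, investigate the cells, their secretions or the insert coating. If it slows, equalizing depth is a reasonable but unproven fix, so compare the lines at equal depth and see whether the gap closes before ranking them.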